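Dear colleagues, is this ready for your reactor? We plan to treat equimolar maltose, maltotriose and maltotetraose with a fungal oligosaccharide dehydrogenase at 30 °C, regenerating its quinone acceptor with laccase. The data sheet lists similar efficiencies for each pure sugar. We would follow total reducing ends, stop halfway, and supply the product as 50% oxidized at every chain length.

Not quite. Your specification describes substrates sharing an enzyme, but rests on tests in which each had it to itself. Such tests can miss preferences that emerge during a mixed conversion. Here, half the reducing ends could disappear while maltose remains mostly untouched, making the specification wrong.

That is only a suspicion for your enzyme. However, one fungal AA3_1 dehydrogenase favours longer chains in mixtures more than its constants predict, for unknown reasons, so similar efficiencies cannot certify equal conversion.

Add a triplicate pilot under reactor conditions, with the sugars both separate and combined, keeping both enzymes constant per reducing end. Take several samples before completion, and measure every sugar and acid by calibrated chromatography. If all three reach halfway together, go ahead. Otherwise, specify the measured conversion for each length.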